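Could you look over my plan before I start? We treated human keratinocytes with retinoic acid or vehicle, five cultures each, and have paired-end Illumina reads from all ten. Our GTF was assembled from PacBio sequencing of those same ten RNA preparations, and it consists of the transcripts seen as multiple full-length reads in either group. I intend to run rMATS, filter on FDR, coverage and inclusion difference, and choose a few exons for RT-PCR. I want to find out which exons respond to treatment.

Your plan is sound. Extra checking is needed when an annotation lists isoforms the samples lack, as multi-tissue references do. rMATS turns those into event templates, which can add both real and nonexistent events to the significant list, even at a strict P cutoff. Your GTF, however, contains only transcripts observed at full length in this very RNA, across both groups, so the annotated paths already have direct support. You do not need a second, restricted annotation. Run rMATS once, apply your usual filters, and take the best candidates to RT-PCR.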